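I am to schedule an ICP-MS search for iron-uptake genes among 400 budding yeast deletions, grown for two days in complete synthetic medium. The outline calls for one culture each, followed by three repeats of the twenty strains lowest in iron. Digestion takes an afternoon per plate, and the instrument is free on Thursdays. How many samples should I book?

The count depends on that first cut, which assumes that a regulated pool shrinks whenever its supply is impaired. Cells may protect what they need and let dispensable elements wander. Here, real uptake mutants could have ordinary iron and never reach my repeats.

In synthetic medium, such mutants can show raised molybdenum alone. That is an unexplained observation with a slim basis, and other labs see low iron or copper, so I want all three signals.

Single cultures may also miss about half the hits, so I'll book 1,600 multi-element samples, four per strain, plus controls. The first Thursday goes to checking that Mo rises in FET3, FTR1 and CTR1 deletions and iron-limited wild type. Then high Mo, low Fe or low Cu will each earn follow-up, with time reserved for iron and copper rescue and for glycerol tests of mitochondrial function.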